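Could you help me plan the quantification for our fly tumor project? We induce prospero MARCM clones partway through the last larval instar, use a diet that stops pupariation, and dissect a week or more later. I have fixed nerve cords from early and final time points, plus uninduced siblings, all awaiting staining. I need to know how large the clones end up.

Stain for Miranda and measure the clones in that channel. Over such a long wait, many late-induced mutant neuroblasts become quiescent-like and lose GFP, so green outlines would understate size and could suggest regression. Across each cord, count every cell in each connected cluster of excess Miranda-positive neuroblasts, omitting the solitary ones also found in matched siblings. Add GFP afterward, and report the percentage labelled at each time. Clusters are only presumed clones, so make sure your early ones are green throughout and the uninduced siblings are free of them.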